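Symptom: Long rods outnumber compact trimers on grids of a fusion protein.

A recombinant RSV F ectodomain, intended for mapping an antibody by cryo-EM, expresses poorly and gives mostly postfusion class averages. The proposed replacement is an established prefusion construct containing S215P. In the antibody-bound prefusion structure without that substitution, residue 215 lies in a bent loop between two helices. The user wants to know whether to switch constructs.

Residue 215 sits in a hinge that is already bent before fusion. Prolines cause trouble when the resting state needs a straight helix at the substituted position, as in HSV-1 gB, where H516P disfavors both end states and traps an open intermediate. Here the hinge becomes helical only on refolding, so proline hinders that change while fitting the prefusion shape. Switch to the established S215P construct, keeping its other stabilizing features. Purify the trimer by size exclusion, confirm compact particles by negative stain, add the Fab and freeze grids as usual.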